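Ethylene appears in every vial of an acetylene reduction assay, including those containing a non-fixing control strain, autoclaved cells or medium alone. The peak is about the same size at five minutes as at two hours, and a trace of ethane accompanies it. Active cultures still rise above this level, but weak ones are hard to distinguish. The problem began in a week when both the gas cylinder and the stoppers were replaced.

Your new acetylene is almost certainly carrying ethylene. A background that needs no cells and is complete by five minutes is being injected with the gas, and a little ethane is a common accompanying impurity. Rubber can release both gases, particularly after autoclaving, but that usually builds with time. The stoppers remain a possibility if vials sit sealed for hours before you start.

You can settle it in an afternoon with empty vials in triplicate:

- Dilute acetylene to your assay concentration in a clean gas-tight syringe and inject it directly. The usual ethylene peak, without any stopper contact, implicates the gas supply.
- Seal air under the new stoppers, treated as usual, and sample after your longest normal sealed period. Ethylene here implicates the rubber.
- Inject room air with your sampling syringe to exclude carryover.

If it is the cylinder, ask for an exchange or a higher purity grade, and test it on arrival because lots vary. Meanwhile, borrow a known good cylinder or generate small amounts from calcium carbide and water, which generally gives less ethylene. Do that in a fume hood with a vented apparatus, away from ignition sources. Water and acid traps remove impurities such as acetone, but don't count on them for ethylene.

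If it is the stoppers, return to the old type, or boil the new ones in several changes of water and air them for a few days after autoclaving.

Should you be stuck with this gas, fill one gas bag per experiment, dose every vial identically, and measure each vial at three or four times. The slope gives activity regardless of the starting background, and the ethylene to acetylene ratio corrects for injection variation. Denser suspensions or longer incubations will help the weak cultures, provided accumulation stays linear.

Your existing results for active cultures should be usable after subtracting matched blanks. Repeat any that fall within three standard deviations of the blank mean.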